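Choosing media to find regulator-dependent fungal metabolites

In laboratory *Aspergillus niger* lacking the regulator LaeA, yeast extract sucrose (YES) agar can hide metabolite losses that show on Czapek yeast autolysate (CYA) agar. If you compare mutant and parent only on YES because it gives the most compounds, LaeA-dependent compounds can look independent.

In the N402 lineage, mutants make little or no asperrubrol, atromentin or JBIR86 on CYA, but still make all three on YES, though not necessarily at parental levels. The cause is unknown. YES may activate the pathways without LaeA, or output may fall on both media and remain detectable on YES. The mutants also fail to acidify some media, so the losses on CYA could be an indirect effect of pH.

For this comparison, use CYA. It exposes these dependencies at the cost of a few compounds that the parent makes only on YES. Where possible, add YES to cover those, and liquid nitrate minimal medium, which also shows the asperrubrol loss and a large gain in another compound but misses atromentin and JBIR86. Look for gains as well as losses, and report dependence separately for each medium.

A workable recipe is to grow plates for seven days at 25 °C in darkness and take three plugs of about 0.6 cm². Extract with ethyl acetate, dichloromethane and methanol, dry, and redissolve in methanol for LC-MS.

In any system, an unchanged peak shows only that the regulator is dispensable under that condition, and high yield does not ensure sensitivity to a mutation. Similar masking on YES in *A. fumigatus* is only anecdotal, and CYA shouldn't be assumed to be the revealing medium for another lineage, species or regulator. There, use two contrasting media by default, since this costs only a few extra plates and injections.

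Before dropping a medium, grow both strains in triplicate on each, compare mutant-to-parent peak ratios, and measure agar pH at harvest. If the ratios agree, keep the more convenient medium and limit your claims to the conditions tested. Otherwise keep both. If pH differs between strains, repeat on buffered medium before claiming direct regulation.

YES remains a sound choice for cataloging what a wild-type strain makes. One medium is also enough when only that condition matters, as in a fixed production process. A clear, replicated loss, confirmed by complementation, establishes dependence on that medium, because masking undermines only negative results. Before calling a compound independent of the regulator, compare mutant and parent on at least two contrasting media on which the parent makes it, and limit the claim to those media.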